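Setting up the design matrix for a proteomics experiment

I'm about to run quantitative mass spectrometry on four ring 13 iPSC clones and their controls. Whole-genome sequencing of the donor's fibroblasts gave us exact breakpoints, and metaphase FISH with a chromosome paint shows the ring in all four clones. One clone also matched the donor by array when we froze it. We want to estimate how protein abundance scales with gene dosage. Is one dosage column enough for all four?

Accepted answer: You need separate values for each clone and harvest. Rings can break and rebuild as iPSCs divide, so precise donor breakpoints tell you only the starting state. Paint identifies a ring's origin without showing which genes remain. Your arrayed clone cannot vouch for its siblings, or for itself after further growth.

Split every harvest, preferably an early one, into a protein pellet and a DNA pellet. Put the DNA on an array with SNP probes and compare its segments with the donor genome. After calibrating against known regions, calculate mean copies as C = 2 × 2^L, where L is the log2 ratio. For a simple single-copy loss, about 2 − C of the cells are affected. Thus C = 1.6 would mean roughly 40%, and you should enter 1.6 without rounding.

Mark duplications and any trisomies elsewhere. If chromosome 13 has two copies but is homozygous throughout, the clone has dropped its ring and doubled the intact homologue. A shared column would make that clone's normal protein levels look like buffering.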